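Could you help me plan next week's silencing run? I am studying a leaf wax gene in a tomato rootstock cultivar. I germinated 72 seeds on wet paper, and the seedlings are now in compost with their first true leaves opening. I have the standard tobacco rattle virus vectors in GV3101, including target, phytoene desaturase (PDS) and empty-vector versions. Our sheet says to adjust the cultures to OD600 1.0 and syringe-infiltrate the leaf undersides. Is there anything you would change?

I would keep your sheet as it is, including the density. I would lower it if you were leaving germinated seeds in Agrobacterium for many hours, since silencing in that situation often peaks well below 1.0. You are infiltrating the leaves of established seedlings, so that prolonged seed exposure never occurs. Here is how I would run it.

1. Grow the TRV1 culture and each TRV2 culture separately, with the appropriate antibiotics, at 28°C for about 24 hours.
2. Pellet the cells and resuspend them in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone.
3. Adjust each suspension to OD600 1.0. For 10 mL from a stock reading 2.5, combine 4 mL of stock with 6 mL of buffer. Prepare enough TRV1 for all three groups.
4. Leave the suspensions at room temperature for about three hours, then mix TRV1 with each TRV2 suspension in equal volumes.
5. Assign the seedlings at random to target, PDS and empty-vector groups, keeping a few untreated. Use the same density for every inoculated group so that treatment effects are comparable.
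6. Press a needleless syringe gently against each leaf underside until the tissue looks wet. Change syringes and gloves between constructs.
7. Grow the plants at about 21°C under your usual containment, with the groups spaced so that they do not touch.
8. Inspect new growth on the PDS plants from about two weeks onward, recording survival and bleaching. Compare them with the empty-vector plants before attributing pale patches to silencing.
9. Once bleaching is established, collect equivalent new leaves from the target and empty-vector groups and measure the wax gene transcript by RT-qPCR.

The PDS plants will tell you that delivery worked, while the transcript measurement will tell you whether your own gene fell enough to interpret the wax measurements.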